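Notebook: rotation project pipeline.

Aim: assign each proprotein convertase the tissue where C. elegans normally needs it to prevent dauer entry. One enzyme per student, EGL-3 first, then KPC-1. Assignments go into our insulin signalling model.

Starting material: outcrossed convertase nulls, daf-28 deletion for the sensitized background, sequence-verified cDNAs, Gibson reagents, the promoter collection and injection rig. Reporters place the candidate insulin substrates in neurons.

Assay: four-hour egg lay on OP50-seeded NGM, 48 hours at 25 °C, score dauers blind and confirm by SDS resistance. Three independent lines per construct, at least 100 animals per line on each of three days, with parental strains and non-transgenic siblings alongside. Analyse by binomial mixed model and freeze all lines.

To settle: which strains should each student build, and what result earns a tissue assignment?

The materials point towards expressing each cDNA from tissue promoters in the convertase null with daf-28 deleted, so I first ask what rescue would mean. A rescued animal differs from a normal one in more than where the enzyme is made. It carries a multicopy array with foreign timing and dosage, and every other tissue lacks the enzyme. Excess convertase could process substrates it rarely handles, and because insulins are secreted, peptide from any adequate source could suppress dauer, though results on convertase rescue from other tissues are mixed, and for some phenotypes only particular neurons work. Rescue would show that a tissue can suffice, while the model would record that it is normally needed.

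Would the controls catch that? Non-transgenic siblings account for background and plate conditions, and three lines cover array peculiarities, but all three could share the same misleading overexpression. The neuronal reporters make neurons plausible without excluding other sources or substrates. Nor can I assume the bias is equal for both enzymes, since EGL-3 acts mainly in dense-core vesicles while furin-like KPC-1 has different targets.

The scoring worries me less. SDS resistance separates dauers from slow growers, and the parental strains will reveal whether each null raises dauer entry enough above daf-28 alone to measure. What is missing is removal from one tissue. A degron is a poor choice because these enzymes lie largely within the secretory pathway, away from cytosolic degradation machinery, so I would delete the gene.

I am fairly confident that rescue alone risks wrong assignments. I would have each student flank an essential region of the endogenous gene with loxP sites in the daf-28 background, then build tissue-specific Cre lines from the promoter collection, verifying where excision occurs. A tissue earns its assignment when deletion there raises dauer entry towards the null level, above both the floxed-only and Cre-only strains in that background. A tissue that rescues but shows no deletion phenotype should be recorded only as sufficient, since redundancy or lingering protein could hide its contribution.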